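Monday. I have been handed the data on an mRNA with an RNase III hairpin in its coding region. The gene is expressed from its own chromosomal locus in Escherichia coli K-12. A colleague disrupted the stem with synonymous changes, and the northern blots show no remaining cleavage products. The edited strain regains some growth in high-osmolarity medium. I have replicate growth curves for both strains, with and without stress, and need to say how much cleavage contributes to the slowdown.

A hasty write-up could wrongly call this rescue an underestimate, just because it is partial and came from a synonymous allele. I should think about when that worry is justified.

It arises when the replacement bases form a splice acceptor downstream of a usable donor. The spliceosome then sends some transcripts into decay, and the mutant loses RNA by a new route although the original cleavage is gone. In yeast I would scan for acceptors, compare a small in-frame deletion, and see whether disabling the donor recovered the missing rescue.

But this gene is expressed in E. coli, which has no spliceosome. Even a perfect match to an acceptor motif could not trigger that route. There is no reason to build donor mutants or hunt for spliceosomal junctions, so I will do the ordinary comparison.

First, I will check the sequencing record to confirm that the intended changes are present and the encoded protein is the same.

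Second, I will review the blots for loading and exposure, making sure that the fragments are clear in the parent and absent from the mutant under the stress used for growth. I will also quantify full-length RNA.

Third, I will fit exponential growth rates to each independent culture and check that the strains grow alike without stress.

Fourth, provided they do, I will subtract the stressed parent's rate from the stressed mutant's rate. Dividing that gain by the difference between the parent's unstressed and stressed rates gives the fraction of the slowdown relieved by blocking cleavage.

Finally, I will report that fraction with an interval based on the biological replicates, and state the osmolarity it applies to. Osmotic stress slows cells in many ways, so incomplete recovery is unsurprising. The synonymous strain is the right one to use, and I can get on with fitting the curves.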